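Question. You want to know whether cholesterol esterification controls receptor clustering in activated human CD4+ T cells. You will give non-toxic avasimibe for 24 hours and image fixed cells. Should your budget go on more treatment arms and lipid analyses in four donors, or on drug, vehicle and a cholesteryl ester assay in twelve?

Model answer. The twelve-donor design identifies an enzyme through one inhibitor. Any other action of that inhibitor recurs in every replicate, unseen by an assay of the intended product. Here esters could fall while another lipid alters clustering, and esterification would get undeserved credit.

In these cells, on limited evidence, avasimibe also suppresses glucosylceramide synthase (GCS), raising plasma membrane ceramide and lowering hexosylceramide about as much as the GCS inhibitor D-PDMP. So choose the broader design. Measure both lipids, along with esters and free cholesterol. Compare clustering under vehicle, avasimibe, the selective GCS inhibitor eliglustat, and pactimibe, which blocks esterification but spares GCS, at matched ester depletion. D-PDMP has too many side effects to decide the matter. Favour esterification if pactimibe reproduces the effect with sphingolipids unchanged and eliglustat does not.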